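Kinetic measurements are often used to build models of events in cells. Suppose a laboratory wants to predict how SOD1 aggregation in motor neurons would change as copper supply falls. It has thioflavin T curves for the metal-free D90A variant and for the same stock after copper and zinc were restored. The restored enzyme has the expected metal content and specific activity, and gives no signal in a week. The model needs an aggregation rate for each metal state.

The usual choice is to set the metalated rate to zero, which assumes that restoring metals changed nothing else. Yet copper can permanently oxidize free cysteines in a fully loaded, active enzyme. Such material may resist conditions that aggregate SOD1 metalated in cells, and the model would inherit that exaggeration.

Before fitting, do the following.

1. Measure the metals in protein that was never stripped.
2. Label this, the apo and the restored protein at 0.5 mg/ml for three hours at 37 °C, using 3 mM fresh 5 kDa maleimide-PEG in 1% SDS at pH 7. Fewer upward shifts on SDS-PAGE than in never-stripped protein indicate lost thiols.
3. Shake all three with a Teflon bead at 37 °C in 0.1 M TCEP, pH 7, where cell-metalated protein can aggregate. Include restored protein stripped a second time.

Use the restored sample's kinetics only if it retains its thiols and aggregates after stripping. Otherwise, fit never-stripped and apo data from matched conditions, entering actual occupancy. Oxidation remains an unproven cause of the block, since restored protein usually holds more copper too.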